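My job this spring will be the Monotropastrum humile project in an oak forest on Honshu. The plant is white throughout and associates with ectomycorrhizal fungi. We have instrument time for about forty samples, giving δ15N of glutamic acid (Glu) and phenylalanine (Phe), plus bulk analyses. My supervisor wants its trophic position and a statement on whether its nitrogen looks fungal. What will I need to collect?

The values will come from hydrolysing dried tissue, derivatising the amino acids and measuring each after gas chromatography. Trophic position is then built from Glu minus Phe. That is my difficulty. With ectomycorrhizal partners, I expect both to sit nearly 15‰ above the surrounding autotrophs. The shared increase will drop out, leaving a score around 1 or below. Above all, then, I need neighbours to compare against.

1. I'll lay out eight 2 × 2 m plots and take the target and four autotrophs from each.
2. I'll cut fungus-free shoots. Colonised roots might conceal the Phe enrichment.
3. I'll match organs and stages where I can. The benefit is unproven, but fruiting stalks can be about 4‰ higher than emerging ones in both amino acids, so I'll record stage too.
4. Within each plot, I'll work out ε = δ15N(Monotropastrum) − mean δ15N(autotrophs), keeping Glu and Phe apart.
5. I'll put these beside bulk δ13C, δ15N and nitrogen concentration, which I also expect to be elevated.
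6. I'll compare each ε with the scatter among my references. If both are clearly larger, I'll write that the enrichment is consistent with fungal nitrogen. If only one is, or the excess is just a few per mil, I'll call it tentative and repeat with matched tissues. If neither is, I'll report no support, noting that a diluted contribution could escape detection.

I must keep the claim within bounds. The plant could be taking up enriched fungal amino acids, or making its own from any 15N-rich supply, ammonium included. These comparisons won't decide that. Nor does ε rank dependence or demonstrate carbon transfer, and for carbon I'll use bulk δ13C against the same neighbours.

My supervisor will get both ε values as the main result, with trophic position accompanied by a sentence explaining why it is low.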